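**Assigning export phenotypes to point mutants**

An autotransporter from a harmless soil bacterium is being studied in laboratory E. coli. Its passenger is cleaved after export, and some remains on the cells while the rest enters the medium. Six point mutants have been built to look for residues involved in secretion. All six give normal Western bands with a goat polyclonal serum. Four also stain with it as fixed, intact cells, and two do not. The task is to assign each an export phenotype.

The four stained mutants can be scored as exported. Label the other two "not detected by this antibody". Their Western bands show only that the serum recognizes them when denatured. On cells it may rely on a handful of accessible epitopes, and a single substitution can eliminate staining of an exported, functional passenger. Hidden epitopes in an altered fold are the likely explanation, although evidence is limited and the frequency is unknown.

The essential step is to measure exposure without those epitopes. Keep all variants in one strain, because genetic background can affect staining.

1. Digest intact, unfixed cells with proteinase K, starting at 20 µg/mL and 10^9 cells/mL at 37°C. Find a time at which wild-type passenger disappears and a protease-sensitive periplasmic control survives. Stop digestion and blot alongside untreated cells, using the goat serum.
2. Add a triple FLAG tag near the C terminus of wild-type and mutant passengers, clear of the mutations and cleavage site. Verify unchanged expression. Co-stain intact cells for tag and passenger, with untagged and export-defective controls. Tag signal without serum signal indicates surface protein with hidden epitopes.
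3. Because this passenger is shed, filter, precipitate and blot the culture supernatant. Correctly cleaved passenger supports export, provided the cells have not lysed.
4. Score a mutant as exported if at least one test, and preferably two, shows exposure. Score it as defective only if it is expressed, resists digestion and shows neither surface tag nor release. Confirm that permeabilization allows digestion, since an altered fold can itself resist protease. Leave contradictions unresolved.

To examine an exported but dark mutant further, compare its limited proteolysis time course with wild type on tag blots. Different fragments support a changed conformation. Also run shed passenger on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences persisting after release implicate the protein itself rather than masking by lipopolysaccharide.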